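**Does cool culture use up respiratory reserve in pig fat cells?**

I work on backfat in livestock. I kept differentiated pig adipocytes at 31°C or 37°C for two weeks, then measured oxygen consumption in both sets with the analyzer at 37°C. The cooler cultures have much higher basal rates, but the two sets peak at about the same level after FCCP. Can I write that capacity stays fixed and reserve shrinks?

**Best answer:** Measure both sets side by side at 31°C as well as 37°C, and compare their FCCP peaks within each temperature. Cool-adapted mouse adipocytes can have a higher maximum than controls at 31°C and lose that lead when assayed at 37°C, although their roughly 2.5-fold basal increase persists. That would produce a trace like yours despite added capacity. Pig cells may differ, so look for a gap that opens at 31°C. Until then, report the basal rise and the similar peaks at 37°C, and call capacity and reserve unresolved.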